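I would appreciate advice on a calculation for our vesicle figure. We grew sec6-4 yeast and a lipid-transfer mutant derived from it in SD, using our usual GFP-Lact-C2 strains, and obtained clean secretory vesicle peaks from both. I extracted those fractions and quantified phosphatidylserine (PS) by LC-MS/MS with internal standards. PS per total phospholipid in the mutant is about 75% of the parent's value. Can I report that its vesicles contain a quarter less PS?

Yes, use the direct ratio. Such ratios mislead when PS is inferred from Lact-C2 fluorescence, because even PS-free vesicles give a signal, especially after growth in synthetic medium. That readout needs a matched cho1Δ value subtracted. Your numbers come from mass spectrometry of the lipid itself, so probe background does not enter them.

Divide mutant PS per phospholipid by the parent's value for each independent preparation, and report the mean with its uncertainty. Label the result total vesicle PS, since extraction pools both leaflets.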